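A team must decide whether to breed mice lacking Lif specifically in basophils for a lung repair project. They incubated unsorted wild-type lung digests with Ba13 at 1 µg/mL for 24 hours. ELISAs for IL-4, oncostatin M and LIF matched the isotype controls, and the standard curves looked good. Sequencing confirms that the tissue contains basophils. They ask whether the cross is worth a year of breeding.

**1. Repeat the assay with anti-FcεRIα (MAR-1) before deciding. Why is that necessary?**

Ba13 targets CD200R3 and can leave responsive lung basophils looking silent, even when they express its transcript. MAR-1 can elicit all three cytokines from naive, unprimed digests. Cancelling now could mean abandoning the project over an ineffective stimulus.

**2. What should the repeat look like?**

Give one million cells per well MAR-1 at 1 µg/mL, with isotype and untreated controls, and sample at 3 hours. Keeping the original schedule would add background and could hide LIF again, since its increase disappears by 24 hours. Findings vary among labs, so include Ba13 wells to test the difference locally.

**3. Which outcome would support breeding?**

IL-4 above isotype establishes activation, and an accompanying rise in LIF makes the cross worth considering. The team should then confirm that basophil depletion removes that rise, because the culture is mixed and MAR-1 also binds certain Fcγ receptors. Flat LIF counts against the project only if activation succeeded and sampling was early.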